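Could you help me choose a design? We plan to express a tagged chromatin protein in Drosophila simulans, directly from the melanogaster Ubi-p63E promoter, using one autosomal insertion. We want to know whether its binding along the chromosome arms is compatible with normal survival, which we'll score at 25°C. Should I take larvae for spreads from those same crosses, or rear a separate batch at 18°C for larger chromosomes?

With a separate batch, you would see the protein in one environment and test its consequences in another. That works only if its dose stays put. A promoter can be active everywhere and still yield different amounts of protein at different temperatures, since synthesis and breakdown need not change in step.

If your cool larvae accumulate more, they might show widespread binding that the survival crosses never experience. You would call that binding harmless without ever having tested it.

There is reason to suspect this. In melanogaster females, MSL1 and MSL2 co-expressed from Ubi-p63E at 86Fb reach higher levels at 18°C than at 25°C, although GAL4/UAS expression generally falls in the cold. The cause is unknown, and one genotype at one site can't settle what another protein does in another species.

Take the larvae from your 25°C crosses, and accept somewhat smaller chromosomes. If you need 18°C spreads for fine mapping, first raise several independent batches at each temperature. Blot salivary glands of matched sex and stage beside a twofold dilution series, normalising to a loading control. A cool-to-warm ratio near one would make dose an unlikely complication. Either way, confirm the arm binding at 25°C before linking it to survival.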